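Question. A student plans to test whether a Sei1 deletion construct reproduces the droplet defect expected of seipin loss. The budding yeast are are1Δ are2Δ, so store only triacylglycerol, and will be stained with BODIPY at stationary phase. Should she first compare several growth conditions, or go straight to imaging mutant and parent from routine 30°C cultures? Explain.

Model answer. A single comfortable condition can conceal a fault if the affected process is hardly being used. Thus improved Trichoderma secretors can look ordinary as young germlings, probably because secretion is still light. Such concealment requires a condition in which the process is not yet limiting. Yeast storing only steryl esters appear to meet that requirement at 30°C: their droplets are scarce and small, and seipin loss becomes pronounced after 24 hours at 37°C.

This student's cells store triacylglycerol instead. In that background seipin defects are strong at either temperature, and warming does not enlarge the droplets. She should go straight to the 30°C cultures and compare their droplet size distributions.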